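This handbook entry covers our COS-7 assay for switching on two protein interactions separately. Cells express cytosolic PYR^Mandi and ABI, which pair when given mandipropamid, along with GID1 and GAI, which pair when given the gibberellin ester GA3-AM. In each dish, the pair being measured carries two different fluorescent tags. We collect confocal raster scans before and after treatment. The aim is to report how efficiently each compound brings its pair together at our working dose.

Use the normal working doses and credit each compound with its own interaction. A search for a selective dose becomes necessary when an engineered receptor still responds to its parent's ligand. PYR^Mandi, for example, derives from an abscisic acid receptor and responds weakly to micromolar amounts of the ester ABA-AM. Here the second input is gibberellin, whose system is unrelated and orthogonal to the mandipropamid system, so the standard procedure applies.

1. Prepare cells with unlinked fluorophores and cells with tandem fusions on the day of measurement. They define the readings for no binding and full binding under that day's optical alignment.
2. Select cells whose channel intensities lie within threefold of each other, because a large imbalance makes the correlation less reliable.
3. Scan before treatment, add the compound at its working dose, and scan again once binding has leveled off. The first scan reveals any association that was already present.
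4. Separate the fluorophore signals spectrally, then calculate both autocorrelations and the cross-correlation. Separation keeps overlapping emission from being mistaken for proteins moving together.
5. Fit a diffusion model to obtain the autocorrelation amplitudes Gi and Gj and the cross-correlation amplitude Gij. Keep small signals that give meaningful parameters, since they represent weak binding. Assign zero when noise prevents the cross-correlation fit from converging meaningfully.
6. Calculate R = max(Gij/Gi, Gij/Gj). The larger ratio reflects the bound fraction of the scarcer partner, which limits how many complexes can form.
7. Calculate efficiency as (R − R_unlinked)/(R_tandem − R_unlinked). This removes background and allows for the fact that even permanently linked tags do not correlate perfectly.
8. Report each pair's efficiency with its dose and its variation across independent experiments. The two systems need not be equally efficient, so a difference between them does not by itself indicate a fault.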